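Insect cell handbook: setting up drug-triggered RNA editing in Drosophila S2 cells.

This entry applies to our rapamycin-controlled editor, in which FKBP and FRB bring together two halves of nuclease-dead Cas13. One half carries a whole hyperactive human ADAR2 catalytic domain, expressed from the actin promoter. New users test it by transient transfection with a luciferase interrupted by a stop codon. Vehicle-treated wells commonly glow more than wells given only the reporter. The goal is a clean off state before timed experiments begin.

Most people first try a shorter guide. That addresses only editing caused by the guide, which may be a small share. Rapamycin controls recruitment, while the catalytic domain works constantly and, at high levels, can edit the reporter unguided.

1. Prepare reporter only (R), reporter with the ADAR2 half (A), A with targeting guide (G), the full editor with vehicle (D), and the full editor with rapamycin (L). Adding one part at a time shows where signal enters.
2. Match deaminase expression and normalize to a control luciferase on the reporter plasmid, so that delivery differences do not pass for editing.
3. Also run G with an irrelevant guide and A with ADAR2 on an unrelated protein. These reveal whether targeting and Cas13 are dispensable.
4. Calculate A−R for unguided editing, G−A for the guide's effect, and D−G for drug-free assembly. Treat them as estimates, since the parts influence each other.
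5. When (A−R)/(D−R) is large, put your effort into comparing wild-type and hyperactive domains, because the enzyme is then the main source. Take the best L/D that edits enough. Expect E488Q/T490A to lift both the on and off states. A weaker promoter is worth testing, though its benefit is uncertain.
6. Alter the guide to cut leak if G−A is considerable, or the split site or dimerizer if D−G is, so that each repair fits its cause.
7. Now vary spacer length and mismatch placement with and without drug. Include 50-nucleotide spacers, since short ones can lose induced activity.
8. Sequence RT-PCR products, because luminescence is indirect. The edited fraction is the guanosine peak divided by the adenosine and guanosine peaks together.
9. Quote L/D as the switching range, because L/R ignores leak.

The usual ranking of sources may not carry over to fly cells or endogenous RNA, so repeat steps 1 to 4 for each new target.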